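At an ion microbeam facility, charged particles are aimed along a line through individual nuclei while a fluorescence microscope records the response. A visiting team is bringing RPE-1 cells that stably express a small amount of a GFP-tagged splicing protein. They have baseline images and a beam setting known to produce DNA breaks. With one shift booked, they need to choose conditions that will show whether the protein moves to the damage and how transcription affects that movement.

The conditions follow from what the camera counts. Let T be the tagged protein's concentration and f the fraction free of splicing work. Every molecule fluoresces, but only fT can bind promptly. Unsaturated damage sites of abundance N and affinity A capture about NAfT. If diffusion replenishes the free protein and the occupied protein stays put, then:

Line/surroundings ≈ (T + NAfT)/T = 1 + NAf.

When f is tiny, the line is nearly invisible, whatever made the breaks. The obvious design, looking for a signal that transcription inhibition removes, assumes that only N changes. But inhibition can also raise f, producing a line where untreated cells had none. The shift should therefore vary f in several ways.

1. Supply a surplus. Include cells expressing roughly two to four times more, and log brightness before irradiation. Check expression levels in any published work used for predictions.

2. Release occupied protein. Expose the stable line to vehicle, 50 μM DRB for transcription, or 100 nM spliceostatin A for splicing. Stagger dishes so each gets about an hour, since day-long exposure can deplete repair proteins, including RAD51.

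3. Hold particle dose constant and record immediately. After background subtraction, compute R(t) = [line(t)/line(before)] / [nucleus(t)/nucleus(before)]. The denominator corrects for overall fading. Score departures above one as recruitment and below one as exclusion, with thresholds from unirradiated regions. Verify that plain GFP does not accumulate.

4. Separate f from N. Recruitment revealed by the surplus and both drugs suggests that f was limiting. Photobleaching recovery in undamaged nuclei should then quicken with treatment. Quicker recovery alongside reduced recruitment suggests that N depends on transcription.

5. Measure other subunits independently. This model omits exclusion, which these inhibitors strengthen for SF3A3 at laser tracks.

Support comes from one recruited protein in one cell type, so this is a working hypothesis for ion damage. It matters less when f is already high, and induced recruitment does not demonstrate normal endogenous accumulation.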